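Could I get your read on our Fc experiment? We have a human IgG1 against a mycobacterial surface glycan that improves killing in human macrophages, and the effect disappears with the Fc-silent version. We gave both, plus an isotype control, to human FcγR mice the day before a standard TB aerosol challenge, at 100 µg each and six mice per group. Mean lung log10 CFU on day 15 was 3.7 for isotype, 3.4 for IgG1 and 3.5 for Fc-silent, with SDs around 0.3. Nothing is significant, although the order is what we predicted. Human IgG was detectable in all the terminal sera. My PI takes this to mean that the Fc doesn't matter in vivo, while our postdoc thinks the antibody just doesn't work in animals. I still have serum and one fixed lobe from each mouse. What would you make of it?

I think the experiment is inconclusive. The IgG1 effect is 0.3 log with a 95% confidence interval of roughly ±0.4, which fits anything from no benefit to a fivefold reduction. Without clear protection to begin with, you can't tell whether silencing the Fc removes it.

I'd consider three explanations, in this order:

- The study was too small. Six mice per group gives only about a one in three chance of detecting a true 0.3 log effect. For 80% power you need about 17 per group, or seven to eight for 0.5 log.
- Day 15 was too early. Human FcγR mice can carry fewer lung bacteria than B6 at two weeks, catching up by about four. Your control burden is on the low side, which may leave little room to show protection. The lag may vary by colony, so check it against untreated B6 in the same run if you can.
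- Exposure was too low. Detectable IgG isn't necessarily enough, and human IgG1 can clear quickly in these mice through FcγR binding. A higher or second dose may help.

Start with the sera. Quantify human IgG against a standard curve for each antibody and confirm glycan binding. If levels are low or erratic, test for anti-human antibodies, though these usually take four to five weeks to rise. Then get blinded H&E scoring on the lobes, where minimal infiltrate in controls would fit the timing explanation. Acid-fast staining will probably be too insensitive at this burden. Check the run's day-one counts too, if available, since a light inoculum would also explain the low controls.

Next, I'd compare just IgG1 and isotype, with 10 to 12 mice each, dosed the day before challenge and again on day 10, and plate lungs and spleens around day 21, with lungs as the primary outcome. If protection appears, size the Fc-silent comparison from that effect. If it doesn't despite good exposure and a robust infection, your postdoc's view gains weight, at least for this model.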